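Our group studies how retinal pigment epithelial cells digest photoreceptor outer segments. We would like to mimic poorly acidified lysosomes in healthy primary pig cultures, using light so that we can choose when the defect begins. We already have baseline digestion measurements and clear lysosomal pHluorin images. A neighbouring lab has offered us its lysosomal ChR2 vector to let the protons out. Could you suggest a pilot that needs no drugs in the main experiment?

A lysosomal pH signal reflects the balance of pumping, leak and counterion movement, so an opsin's proton permeability does not tell you which way it will go. In HEK293T cells, ChR2 acidifies lysosomes while V-ATPase works and alkalinises them only when it is blocked. Your healthy cultures have working pumps, so the borrowed vector could enhance digestion.

Start with mCherry-tagged lysosomal NpHR3.0, a chloride pump, alongside your pHluorin. Take a baseline under dim 488 nm light and stimulate at 594 nm. Plot background-subtracted fluorescence divided by its prestimulation value, looking for a rise over one to three minutes. Use the lowest effective power at which identically lit cells with only the tag and reporter stay flat.

These directions rest on one cell line, so verify them in your pig cells before feeding outer segments. If the result surprises you, repeat a test dish with bafilomycin A1, since a reversal implicates V-ATPase. Finally, check that DQ-BSA degradation falls and that pH remains raised throughout your digestion period.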